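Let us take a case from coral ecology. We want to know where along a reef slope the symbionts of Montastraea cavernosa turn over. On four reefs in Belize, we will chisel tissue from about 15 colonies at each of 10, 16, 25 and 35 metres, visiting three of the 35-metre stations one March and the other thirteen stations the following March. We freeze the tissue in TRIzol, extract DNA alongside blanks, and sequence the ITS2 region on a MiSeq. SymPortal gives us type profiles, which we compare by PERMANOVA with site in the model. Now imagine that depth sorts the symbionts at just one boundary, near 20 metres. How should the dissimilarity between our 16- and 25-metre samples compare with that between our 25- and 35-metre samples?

I notice that the two comparisons differ in timing as well as depth. The 16- and 25-metre samples come from the same March, whereas three of the four 35-metre stations were sampled a year earlier. Any change between years would enter the 25-versus-35 comparison, and putting site in the model would not cancel it.

How large would that change have to be? To rival a real depth boundary, many deep colonies would need to replace their dominant symbionts within a year. Adult Montastraea cavernosa generally maintain stable Cladocopium associations, the season is matched, and no intervening bleaching is described. I would expect a small effect, and the reef sampled entirely in one year offers a direct check.

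The earlier tissue may also spend longer frozen in TRIzol. That could affect DNA yield, but it is unlikely to alter ITS2 variants selectively enough to change type profiles, which rest on recurring combinations of relatively abundant sequences. Analysing all samples together in SymPortal keeps those assignments comparable.

I therefore expect the dissimilarity between 16 and 25 metres to be clearly greater than that between 25 and 35 metres, despite the similar depth intervals. The first pair straddles the boundary, while the second lies within one assemblage. Dissimilarity between 25 and 35 metres should sit near the background variation among colonies at the same depth, which need not be close to zero. Pairwise PERMANOVA should show a much larger depth effect for 16 versus 25 metres, and little or none for 25 versus 35.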